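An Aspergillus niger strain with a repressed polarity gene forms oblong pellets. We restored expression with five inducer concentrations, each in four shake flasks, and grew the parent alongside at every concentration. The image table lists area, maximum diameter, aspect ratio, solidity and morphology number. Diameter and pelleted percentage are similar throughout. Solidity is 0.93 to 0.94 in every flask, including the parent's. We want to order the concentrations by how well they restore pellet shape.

Rank the concentrations by how close their morphology number (MN) comes to that of the matched parent. The geometry of the outlines shows why this works.

Take a pellet with area A, maximum diameter D, aspect ratio AR and solidity S. Its convex hull is roughly an ellipse of area πD²/(4AR), and the pellet fills a fraction S of that hull, so A ≈ SπD²/(4AR). Substituting into MN = 2√A × S/(√π × D × AR) gives MN ≈ (S/AR)^1.5.

This ratio can conceal recovery when normal hyphae return in patches. The resulting ragged edge lowers S while rounding lowers AR, and the two changes cancel. That requires solidity to change, however, and here it stays at the parental value in every flask. With S fixed near 0.935, the expression reduces to MN ≈ 0.90/AR^1.5, so rounder pellets score higher.

Average MN within each flask, subtract the parent's mean at that concentration, and calculate intervals with flasks as replicates. Put the smallest absolute gap first, and report concentrations you cannot distinguish as tied.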